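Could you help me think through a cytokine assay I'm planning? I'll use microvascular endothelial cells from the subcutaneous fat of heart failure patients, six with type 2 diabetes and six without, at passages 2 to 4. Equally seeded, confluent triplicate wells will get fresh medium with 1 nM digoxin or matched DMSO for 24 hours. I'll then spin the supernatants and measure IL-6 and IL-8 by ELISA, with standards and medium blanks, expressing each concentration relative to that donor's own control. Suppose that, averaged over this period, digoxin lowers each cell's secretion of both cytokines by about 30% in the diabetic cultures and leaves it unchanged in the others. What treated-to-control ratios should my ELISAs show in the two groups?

I'll follow the cytokines from cell to plate. Fresh medium starts accumulation near zero, so the final concentration reflects average secretion per cell, multiplied by cell number and time, divided by volume.

Could digoxin change cell number by killing cells? Substantial inhibition of the human sodium pump generally takes tens of nanomolar, while 1 nM is around therapeutic plasma levels. Even 10% fewer cells throughout would only move 0.70 to 0.63, and I would expect less loss than that. Confluence also leaves little room for growth differences over 24 hours.

After secretion, some IL-8 will stay on heparan sulfate, and a little of either cytokine may be taken up, degraded or adsorbed to plastic. At these concentrations the losses should be roughly proportional in treated and control wells, so they cancel. Spinning removes debris and leaves soluble cytokine in the supernatant. The ELISA then reports concentration, provided samples are diluted into the standard range and blanks are subtracted, and each donor's own control removes baseline differences.

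I would expect treated-to-control ratios of about 0.70 for both IL-6 and IL-8 in the diabetic cultures, and about 1.0 for both in the others.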